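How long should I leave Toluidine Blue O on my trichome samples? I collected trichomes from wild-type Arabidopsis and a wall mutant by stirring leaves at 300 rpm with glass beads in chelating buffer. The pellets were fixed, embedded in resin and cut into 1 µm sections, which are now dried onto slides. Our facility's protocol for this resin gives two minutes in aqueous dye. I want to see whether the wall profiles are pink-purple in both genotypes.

Most people would start with the facility's two minutes, and that is the right choice here. A much longer stain is needed when whole, unfixed trichomes go into the dye after gentle stirring. Those mostly stay faint for the first few minutes and take about an hour to colour, probably because intact cells let dye in slowly. A short stain can then falsely suggest that pectin is missing.

Your trichomes were stirred, but they have since been sectioned. The knife has exposed the wall in every profile, so the dye has no intact cell surface to cross. How the cells left the leaf gives you no reason to extend the incubation, and an hour could simply overstain the sections.

Stain both genotypes side by side for two minutes, rinse with water, and view them by brightfield in the same aqueous mountant. Look at one wild-type slide first and adjust for intensity as you would with any section. Pink-purple walls indicate acidic pectin. Compare sections of equal thickness, since thicker ones look darker.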